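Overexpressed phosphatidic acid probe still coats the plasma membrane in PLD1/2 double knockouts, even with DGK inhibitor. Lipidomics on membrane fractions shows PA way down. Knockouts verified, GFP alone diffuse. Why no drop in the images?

Most likely, something other than PA is holding your probe there. If it's Spo20-based, its positively charged amphipathic helix also binds anionic lipids such as PS and phosphoinositides, which remain abundant. Diffuse GFP only rules out the tag.

Alternatively, the plasma membrane pool may have survived. Unless your fractions were purified plasma membrane, the lipidomics could mostly reflect internal membranes, and the common DGK inhibitors miss several isoforms. An overexpressed probe can also shield the remaining PA from turnover.

I'd first transfect five- to tenfold less DNA and compare dim, expression-matched wild-type and knockout cells. Measure membrane/cytosol ratios in single confocal slices, since a rim can look equally bright despite a real drop. Include 100 nM PMA for 15 to 30 minutes, which should increase recruitment through PLD in wild type only. If it does, the probe can see PA changes, and the resting signal is background binding or a PLD-independent pool.

To separate those, acutely deplete PI4P and PIP2 with recruitable Pseudojanin. Probe release would point to phosphoinositide dependence, though no change leaves PS possible. Binding mutants are less decisive because they usually lose charge too.

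If the rim persists, try a sensor with a different PA-binding domain, or run lipidomics on isolated plasma membrane. Meanwhile, don't read the images as evidence that PA is unchanged.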